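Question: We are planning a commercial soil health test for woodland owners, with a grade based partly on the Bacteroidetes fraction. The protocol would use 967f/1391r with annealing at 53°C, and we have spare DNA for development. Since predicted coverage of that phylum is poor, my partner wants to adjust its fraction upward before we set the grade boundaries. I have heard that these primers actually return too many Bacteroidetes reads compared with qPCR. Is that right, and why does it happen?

Best answer: Yes. In forest soil at that temperature, their read share exceeds their qPCR share, so an upward adjustment would widen the disagreement behind your grades.

Coverage only counts reference sequences that clear a threshold, whereas reads reflect how well a group amplifies against its competitors. That leaves room for a reversal, but what produces this one is unresolved. Bacteroidetes might really outamplify their neighbors, or the threshold might be too strict while qPCR misses some of them.

Score your pair and 341f/785r with PrimerProspector's weighted score and with simple mismatch totals, which can come closer to sequencing results. Sequence the same replicated extracts with both pairs. On those extracts, measure total bacteria, Bacteroidetes and the other major groups by qPCR, and divide group copies by total copies. Look for read shares above or below those fractions by more than replicate scatter.

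Where a graded group disagrees, put a mock community through both assays and replace whichever primers misreport it. Drop the adjustment, and set your boundaries only after that comparison.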